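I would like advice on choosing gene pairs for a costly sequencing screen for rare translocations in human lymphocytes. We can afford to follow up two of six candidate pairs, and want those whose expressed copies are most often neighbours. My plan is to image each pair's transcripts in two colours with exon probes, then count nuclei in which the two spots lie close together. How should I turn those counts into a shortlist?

Most people would rank the pairs by the fraction of nuclei with neighbouring spots. That ranks RNA signals, whereas translocations join DNA. A single tidy spot can miss its gene badly: about three quarters of single H19 spots in fetal pig muscle lie away from both loci. One such transcript among your candidates could reorder the list, so check each in lymphocytes.

Perform RNA FISH followed by DNA FISH for the same gene in a second colour. In about 50–100 nuclei, measure the 3D distance from each spot's centre to the nearest allele's centre, using a cutoff such as 1 µm. Include an RNase-treated slide and a reference transcript known to remain at its locus. A probe passes if its spots are RNase-sensitive and adjoin an allele about as often as the reference's.

For any that fail, an intron-only probe is worth trying, subject to the same test. Then identify active copies with the passing probes, rank pairs by proximity of their DNA signals, and commit the sequencing budget only on that ranking.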